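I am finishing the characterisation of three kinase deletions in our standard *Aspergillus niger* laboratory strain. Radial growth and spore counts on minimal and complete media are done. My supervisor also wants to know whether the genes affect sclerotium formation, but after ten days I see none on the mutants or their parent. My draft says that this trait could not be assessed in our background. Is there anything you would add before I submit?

Score it on dedicated plates of malt extract agar plus 1% (v/v) Triton X-100. Your parent's capacity is hidden on routine media, leaving defective mutants indistinguishable from it, and adding detergent to minimal or complete medium will not uncover it. Spread about 25–100 conidia per plate, grow for six days at 30°C, and count sclerotia per isolated colony under a stereomicroscope, looking again on day 14. Run the parent and detergent-free controls alongside. A bare mutant indicates a defect in induced formation only if it grew adequately and the parent responded.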